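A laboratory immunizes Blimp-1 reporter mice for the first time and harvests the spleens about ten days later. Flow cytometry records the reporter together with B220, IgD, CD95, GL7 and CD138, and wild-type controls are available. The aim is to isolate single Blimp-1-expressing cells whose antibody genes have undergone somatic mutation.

**Why is the standard germinal center gate insufficient?**

It demands GL7, which appears to decline as Blimp-1 climbs. Mutated cells at later stages of differentiation fall outside it, leaving a sample skewed toward early stages.

**Two B220-positive, IgD-low, CD95-positive cells lack GL7. One is reporter-bright and the other is dim. Which should be collected?**

Collect the bright one, because its population carries mutation loads like those of germinal center cells. The dim one belongs to a mostly germline, probably extrafollicular population. Establish reporter positivity with wild-type germinal center cells, and use the appearance of CD138 to help locate the bright range. Also collect GL7-positive reporter-expressing cells of either intensity, but omit conventional B220-intermediate, CD138-positive plasma cells, which are largely unmutated at this stage.

**How can the choice be verified?**

Sequence a few cells from accepted and rejected fractions, and keep fractions where most cells show more mismatches than follicular B cell background. Checking only accepted cells cannot expose a missed population. The case for discarding GL7-negative dim cells rests on little data, so include them.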